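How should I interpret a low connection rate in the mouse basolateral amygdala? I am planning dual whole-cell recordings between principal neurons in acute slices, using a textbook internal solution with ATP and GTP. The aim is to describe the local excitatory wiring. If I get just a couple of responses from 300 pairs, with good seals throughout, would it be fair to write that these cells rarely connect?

That count alone would not justify it. In rat hippocampal CA3 slices, pipette ATP and GTP make most connections between pyramidal cells undetectable, even in clean recordings. The same hasn't been established for mouse amygdala, so check it if your rate is unexpectedly low.

From each mouse, record alternate slices with your normal solution and with one lacking both nucleotides. Collect hundreds of pairs for each and judge responses without knowing which was used. Clearly more connections per tested pair without nucleotides indicates masking. Meanwhile, call your number a detection rate and name the solution beside it.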